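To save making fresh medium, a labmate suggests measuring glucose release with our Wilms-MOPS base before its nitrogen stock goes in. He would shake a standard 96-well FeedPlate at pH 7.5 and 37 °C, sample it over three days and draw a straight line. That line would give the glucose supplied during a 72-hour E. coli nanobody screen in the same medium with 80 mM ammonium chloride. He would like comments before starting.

Add the ammonium chloride before measuring release. At this pH and temperature, standard plates deliver only about half as much measurable glucose into cell-free Wilms-MOPS once it contains more than roughly 20 mM ammonium. His line could look excellent and still be about twofold too high.

He should put 1 mL of finished, sterile medium in each well, with toxic sodium azide at 0.2 g/L to suppress growth. Each sampling time needs three wells of its own and an evaporation correction. He can then regress glucose mass on time, leaving the intercept free to capture the opening burst and using only values under 13 mg, where release saturates.

That fit belongs to standard silicone. The “high release ++” version has a larger burst and is nearly untouched by ammonium in this medium, so it would need another calibration.

If the cultures acidify below pH 6.5, release ammonium or run it below 20 mM, he should add a curve for the final conditions. With those amendments, he should go ahead.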